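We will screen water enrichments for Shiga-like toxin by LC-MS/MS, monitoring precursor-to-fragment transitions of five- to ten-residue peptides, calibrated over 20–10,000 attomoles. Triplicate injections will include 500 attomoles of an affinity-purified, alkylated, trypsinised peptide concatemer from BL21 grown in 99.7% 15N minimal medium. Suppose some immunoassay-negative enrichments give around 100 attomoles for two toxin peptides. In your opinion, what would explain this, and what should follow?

Digesting the concatemer supplies heavy peptides that co-elute with their toxin counterparts but weigh about one dalton more per nitrogen. For the standard itself to supply 100 attomoles of apparent toxin, about a fifth of it would have to be fully unlabelled. Even a five-residue tryptic peptide has at least six nitrogens, so at 99.7% enrichment the all-light fraction is roughly 0.003 to the sixth power, or one in 10^15. Incomplete labelling mainly gives molecules one dalton below the heavy mass and cannot explain this signal.

The likeliest explanation is that these enrichments contain toxin, either below the immunoassay's detection limit or of a subtype its antibodies recognise poorly. Two peptides agree, at five times the lowest calibrator. With the usual retention time, transition ratio and blank criteria met, report them as positive for toxin peptides. Follow with stx PCR and subtyping, and culture to identify the source organism, adding a cell assay if you need to know whether the toxin is active.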